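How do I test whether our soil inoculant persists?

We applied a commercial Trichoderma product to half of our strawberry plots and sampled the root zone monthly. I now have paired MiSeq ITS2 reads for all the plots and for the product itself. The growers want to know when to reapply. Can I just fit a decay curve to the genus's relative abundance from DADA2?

First make sure your pipeline can see the inoculant. Trichoderma forward reads can become unreliable around base 125, after which default processing may throw nearly all of them away at the filtering and merging stages. You could end up recommending reapplication to plots where it is thriving.

The fix belongs between primer and read-through removal and filtering. Run Trimmomatic on all the paired files, controls included, with SLIDINGWINDOW:5:20. That keeps each read's good beginning and drops the rest once mean quality over five bases slips below 20. Send pairs that still have both mates into filterAndTrim (truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2, minLen=50), estimate errors afresh, denoise and merge. A generous maxEE is no substitute, since bad ends still prevent joining.

These settings aren't established for soil, so process everything both ways. Most raw pairs from your product library should merge after trimming. Also check that fungi with long amplicons remain, since losing them would inflate your inoculant's share. If they vanish, try forward reads alone. Then fit your curve.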